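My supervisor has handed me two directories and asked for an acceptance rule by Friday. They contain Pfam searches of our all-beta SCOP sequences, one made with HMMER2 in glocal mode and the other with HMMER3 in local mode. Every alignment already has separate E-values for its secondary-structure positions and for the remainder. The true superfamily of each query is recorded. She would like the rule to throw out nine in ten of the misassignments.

My first impulse is to tune a number on HMMER2 and reuse it, assuming that false glocal hits freed from their loop penalties are the worst case. That gets the direction backwards. HMMER3's reported misassignments tend to have the more impressive fold-critical E-values, so a borrowed threshold would leak badly. I owe her two numbers.

I need the full list of models for each superfamily first, or I will count legitimate relatives as errors. Everything hitting outside that list becomes a negative. After reserving some superfamilies, I will find, in each directory separately, the fold-critical E-value that only 10% of reported negatives meet or beat. I anticipate a few times 1e-4 for HMMER2 and around 1e-6 for HMMER3, though those guides may transfer poorly to an all-beta set. I can treat the core-to-remainder E-value ratio the same way.

The reserved groups will show whether rejection holds and how many correct hits I lose. Stubborn negatives deserve a look, as some may share real structure. Friday's note will include counts and the exact search settings.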